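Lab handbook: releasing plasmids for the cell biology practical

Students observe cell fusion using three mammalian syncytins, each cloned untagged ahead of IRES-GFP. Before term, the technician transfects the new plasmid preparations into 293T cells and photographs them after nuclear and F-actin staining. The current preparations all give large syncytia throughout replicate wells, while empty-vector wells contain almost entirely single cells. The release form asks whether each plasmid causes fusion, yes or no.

1. Accept the existing images as the test. An IRES-GFP cassette can cause a weak fusogen to be missed, so negatives and activity rankings call for untagged ORFs expressed alone. All three plasmids here clearly fuse cells, and the form requests no ranking. Recloning would not change the answer.
2. Choose a representative field for each plasmid, showing several nuclei within one continuous F-actin outline. This documents fusion and distinguishes it from a clump of separate cells.
3. File an empty-vector field from the same day beside it. Cultures contain occasional multinucleated cells, and the record should show that background.
4. Enter "yes" for all three, with the cell line, DNA amount and fixation time. The class will need those conditions to reproduce the result. Leave out claims about which protein is strongest, since this check was not designed to measure that.
5. Aliquot and release the preparations as they are. They have worked in the exact format that the students will use, and the GFP will help beginners find transfected cells.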